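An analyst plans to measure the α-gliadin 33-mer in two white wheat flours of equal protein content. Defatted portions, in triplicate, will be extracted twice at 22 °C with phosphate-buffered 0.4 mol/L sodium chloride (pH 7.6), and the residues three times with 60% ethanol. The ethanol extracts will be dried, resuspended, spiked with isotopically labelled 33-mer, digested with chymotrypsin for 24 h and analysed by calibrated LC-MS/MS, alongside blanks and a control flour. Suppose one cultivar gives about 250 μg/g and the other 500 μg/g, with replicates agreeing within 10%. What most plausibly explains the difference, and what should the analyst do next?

A twofold gap far exceeds the replicate scatter, and total protein is equal. The salt washes precede the standard, so any α-gliadin they removed would go uncorrected. However, 0.4 mol/L salt extracts albumins and globulins while leaving gliadins almost entirely undissolved. Any small loss should be similar for both flours, whereas creating this gap would require one alone to lose about half its 33-mer.

The likeliest explanation is a real cultivar difference in the abundance of α-gliadins carrying the 33-mer, since only some variants contain it. The analyst should report both contents and, to establish how consistently the difference follows genotype, compare the cultivars across sites or harvests.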